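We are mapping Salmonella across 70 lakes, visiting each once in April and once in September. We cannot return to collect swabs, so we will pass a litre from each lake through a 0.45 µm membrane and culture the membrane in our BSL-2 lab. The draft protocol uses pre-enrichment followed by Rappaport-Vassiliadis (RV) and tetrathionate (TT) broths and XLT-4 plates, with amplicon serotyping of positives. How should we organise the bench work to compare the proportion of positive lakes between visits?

The most useful addition is to plate every pre-enrichment straight onto XLT-4. A membrane collects the same waterborne cells as a swab, and those cells can grow in pre-enrichment yet be lost in both RV and TT. Such failures can persist for months, so a difference between April and September could reflect broth performance as well as the lakes.

Use this procedure, unchanged, on both visits.

1. Submerge each membrane in 100 mL buffered peptone water containing 40 mg/L novobiocin, and shake for 20–24 hours at 42°C.
2. Streak a loopful onto XLT-4 as soon as that incubation ends. If you cannot, refrigerate the bottle and plate it whenever both broths fail, accepting that storage may cost some recovery.
3. Transfer 0.1 mL to 10 mL RV and 1 mL to 10 mL TT. Incubate for 20–24 hours, with RV near 42°C and TT at 37°C.
4. If you have modified semisolid RV, give it 0.1 mL of pre-enrichment and 20–24 hours at 37°C.
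5. Streak the broths and any spreading growth separately onto XLT-4. Hold all plates at 37°C and examine them after 24 and 48 hours.
6. Purify up to three suspect colonies for confirmation by agglutination or PCR.
7. Call a lake positive if any route gives a confirmed isolate, and "not detected" only if all routes fail, including the direct plate.

Samples positive only in pre-enrichment often fail amplicon serotyping. Keep those lakes among the positives and mark the serovar as missing.

For each visit, calculate the number of positives missed by both broths divided by total positives. Then see whether the seasonal contrast changes when they are counted. Treat this as your local check, because experience with the approach is limited to a few creeks, and membranes or warmer RV may change the benefit. Retain the broths, as the direct plate may miss samples that they catch.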